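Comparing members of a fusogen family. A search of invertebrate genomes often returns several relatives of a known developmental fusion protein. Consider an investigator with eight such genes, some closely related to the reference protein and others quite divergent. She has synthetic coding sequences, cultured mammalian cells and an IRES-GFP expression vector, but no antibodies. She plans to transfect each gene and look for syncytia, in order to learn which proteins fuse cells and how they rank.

Base every activity call on an untagged ORF expressed alone on its transcript. The reporter vector leaves the protein unchanged, yet its downstream cassette can make a weak fusogen appear inactive. Green cells offer no assurance, because GFP is translated independently. Reduced upstream expression is one possible explanation, but the cause is unknown. The evidence is qualitative and may not extend to every family, so compare formats directly.

1. Clone all candidates into the same backbone without tag or cassette. Retest any existing reporter negatives this way before tagging them. Clear reporter positives already establish the ability to fuse.
2. Follow transfection with a GFP plasmid in parallel wells. If you co-transfect it, confirm that weak positives still fuse. Stain nuclei and F-actin to identify syncytia.
3. Include empty vector and a known fusogen in every cell line, and use at least one readily transfected line, such as 293T or Cos7. Cells from the source animal may not be permissive. Wherever the positive control fails, negatives tell you nothing.
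4. Grade both the frequency and the size of syncytia. Measure at least 30 across four wells, taking each diameter as the mean of two measurements. Compare constructs with a Kruskal-Wallis test followed by Dunn's test.
5. Only then use IRES versions to assess transcript presence and tagged versions to assess protein expression and location. Even a short tag can reduce fusion or misdirect a protein. Check each version against its own unmodified counterpart at matched times, such as 18 and 48 hours. A strong control that tolerates a modification cannot vouch for weaker relatives.
6. Where formats reproducibly disagree, describe the protein as fusogenic with construct-dependent detection. Where all fail, report no detectable fusion under the conditions tested, and investigate expression and surface delivery.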